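Jelly can cling to a dissected fish retina just where its ganglion cells are most crowded. The cells underneath take up little stain and escape counting, which probably lowers estimates of how sharply the fish sees.

A transporter's inward-facing cysteine can likewise escape a modifying chemical, because too little crosses the cell membrane. Modification then seems to have a modest effect until detergent improves entry. In each case, sheltered targets are underrepresented.

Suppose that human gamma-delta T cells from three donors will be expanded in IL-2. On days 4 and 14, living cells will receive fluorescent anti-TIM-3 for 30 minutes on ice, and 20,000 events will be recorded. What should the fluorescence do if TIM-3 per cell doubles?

The label meets only the exterior of a closed object, so its signal omits anything within.

| Part | Retina | Transporter | T cell |
|---|---|---|---|
| Agent | Stain | Chemical | Antibody |
| Obstacle | Jelly | Membrane | Membrane |
| Missed target | Covered cells | Inner cysteine | Internal TIM-3 |

Fluorescence therefore need not double, and a real gain could be missed.

**Know:** In IL-2-expanded human CD8+ cells, surface TIM-3 can decrease over this interval despite a rising total, because late cells house much of it internally. This is grounds for checking gamma-delta cells.

**Do:** Surface-stain duplicate samples, fix, permeabilize and block, then repeat the stain in one. Subtract matched backgrounds, report surface and total fold changes for each donor, and test the total against an immunoblot.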